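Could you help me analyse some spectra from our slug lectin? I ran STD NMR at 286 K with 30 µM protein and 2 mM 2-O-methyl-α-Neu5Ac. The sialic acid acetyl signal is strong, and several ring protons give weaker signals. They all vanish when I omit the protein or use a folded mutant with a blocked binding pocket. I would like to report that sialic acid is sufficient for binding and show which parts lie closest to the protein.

You can report that and map the contacts in the ordinary way. A claim of sufficiency becomes doubtful when it rests on an oligosaccharide in which only the end sugar responds. An adjoining residue may then make essential contacts through hydroxyls or near overlapped protons without showing up. Your ligand is the methyl glycoside of a single sugar, so there is no adjoining residue to help it bind. Your controls also support binding in the intended pocket.

I would finish the analysis as follows.

1. Assign the ligand peaks in a reference spectrum taken in the same buffer at 286 K. Mark any that you cannot separate as undetermined.
2. Process the off-resonance and on-resonance spectra identically, and integrate the same regions in each to obtain Ioff and Ion.
3. Work out (Ioff − Ion)/Ioff for every resolved signal. Use these fractions for comparison, since the acetyl peak is tall partly because it is a singlet from three protons.
4. Set the largest fraction to 100% and scale the others to it. Higher values generally indicate closer approach to protein protons.
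5. If a fine ranking matters, repeat at several saturation times and compare initial build-up slopes, because differences in relaxation can distort a map taken at one time.
6. Present the map beside the protein-free and mutant spectra, giving the concentrations, temperature and saturation time.

Your conclusion can be that the α-glycoside of Neu5Ac is sufficient for detectable binding at 2 mM. Describe the map as showing the proximity of nonexchangeable protons, since it does not measure binding energy. Longer glycans might bind more tightly, but you need no further ligands to support the claim you are making.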